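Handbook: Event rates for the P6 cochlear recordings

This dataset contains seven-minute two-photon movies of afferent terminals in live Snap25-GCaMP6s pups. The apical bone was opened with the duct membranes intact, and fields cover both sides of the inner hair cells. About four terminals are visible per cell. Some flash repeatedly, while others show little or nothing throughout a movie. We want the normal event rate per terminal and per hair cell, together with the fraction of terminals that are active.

Quiet terminals call for caution when the indicator was delivered by neonatal AAV injection, because expression is then apparently too low to reveal many small events. These pups carry their indicator as a transgene, which is the appropriate labelling for a baseline. Analyse the movies as usual and keep the quiet terminals in the results.

1. Replace frames that breathing has thrown out of focus. Simply deleting them would shorten the record and shift event times.
2. Correct sideways drift so that each outline stays over the same terminal. When extracting traces, interpolate across the replaced frames so that movement is not scored as activity.
3. Apply a top-hat filter to the mean image, followed by Voronoi-Otsu labelling. The filter removes uneven background, and the labelling separates neighbouring terminals.
4. Allocate each terminal to the closest hair cell. Where two cells are plausible, use trace correlation, because terminals driven by one cell tend to respond together.
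5. Convert fluorescence to ΔF/F0 = (F − F0)/F0, taking F0 as the baseline. This expresses each change relative to that terminal's resting signal.
6. Score peaks that exceed twice the standard deviation of the trace and last more than 200 ms at half maximum. Together these conditions reject most noise.
7. Divide each terminal's count by seven to obtain events per minute. For a hair cell, combine its terminals and merge peaks within one second before dividing, so that a shared event counts once.
8. Divide the number of active terminals by the number visible, and state the seven-minute duration, since longer movies catch more rarely active terminals.
9. Summarise pillar and modiolar terminals separately as well as together, because the pillar side is normally more active.

A pooled average of one or two events per minute, with wide variation between cells, is ordinary. Report the values as baseline rates of detected calcium transients, since imaging does not count individual spikes or guarantee that every event is seen.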